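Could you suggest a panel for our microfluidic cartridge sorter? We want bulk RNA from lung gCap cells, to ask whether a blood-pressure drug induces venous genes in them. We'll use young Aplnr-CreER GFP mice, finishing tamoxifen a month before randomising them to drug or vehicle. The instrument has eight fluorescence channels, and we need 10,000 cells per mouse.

The usual fear would be that the drug alters reporter induction, but your labeling finishes well before dosing starts.

I'd think harder about looking for one cell type's genes in a pooled sample of its close relative. When the selection marker overlaps both, a few extra relatives produce the same signal as real induction. If your drug changes how many venous cells you recover, capillaries will seem to gain or lose venous character.

Aplnr-CreER has that overlap. Most labeled lung cells are gCap, but tissue counts place about 4% in veins and arteries, and may overlook the smallest. Labeled venules also express capillary genes such as Gpihbp1. Purity hasn't been established for a conventional sort, let alone your cartridge, so assume that CD31⁺ GFP⁺ means gCap-enriched.

Use six channels: viability, a CD45/EpCAM/Ter119 dump, CD31, GFP, CD157 and Kit. Draw a candidate CD157⁻ Kit-high gate from fluorescence-minus-one controls, and check in vehicle mice that it depletes Slc6a2, Amigo2 and Gja5 relative to the parent. Because the drug might itself shift CD157 or Kit, also profile a treated parent sample at single-cell resolution before trusting the gate to retain responding gCap cells.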